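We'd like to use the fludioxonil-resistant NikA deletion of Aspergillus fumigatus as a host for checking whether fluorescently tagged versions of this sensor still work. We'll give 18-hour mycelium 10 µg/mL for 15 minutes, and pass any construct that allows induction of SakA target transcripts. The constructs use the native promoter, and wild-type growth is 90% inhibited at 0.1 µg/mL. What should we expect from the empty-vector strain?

Your test assumes that an output disappears when one route to it is removed. That fails whenever the cell has a detour, because the endpoint doesn't reveal which way was taken. Cell biologists see this when they disable a sorting factor in the Golgi: protein keeps leaving through tubules, and export looks nearly healthy.

For you, the detour is an unexplained response to excess fludioxonil. Expect the empty-vector strain to induce the transcripts, though less strongly than wild type. A dead construct would do likewise, and you would pass it, crediting the tagged sensor with a signal that it never carried.

The host's resistance doesn't make it unresponsive at every dose. Under these conditions, induction requires NikA at 1 and 10 times the growth-inhibiting concentration, but partly escapes that requirement at your 100 times. Before scoring constructs, treat wild type and the empty-vector strain with vehicle and 0.1, 1 and 10 µg/mL, checking SakA phosphorylation too. Choose the lowest dose that clearly activates wild type while leaving the host flat, probably 0.1 or 1 µg/mL, and test your constructs there.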